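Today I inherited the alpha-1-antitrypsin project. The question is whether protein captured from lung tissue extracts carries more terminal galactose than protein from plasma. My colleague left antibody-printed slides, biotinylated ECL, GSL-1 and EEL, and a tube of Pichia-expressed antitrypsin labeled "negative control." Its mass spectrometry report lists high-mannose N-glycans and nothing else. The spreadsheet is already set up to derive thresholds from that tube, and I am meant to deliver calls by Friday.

That tube earned its label from a mass spectrum, and nobody has measured whether the lectins bind it. A high-mannose yeast protein can light up ECL, GSL-1 and EEL, and on the first two it can outrank a galactosylated version. The spreadsheet would then quietly discard my real positives. Support for this is slim and other labs' experience varies, so my first check is a titration of the tube against buffer spots with each lectin.

My working negatives should come from the samples themselves. I will use β1-4-galactosidase for ECL, α-galactosidase with α-N-acetylgalactosaminidase for GSL-1, and PNGase F for any N-linked EEL ligands. I need mock digests, independent proof of removal and an antibody probe showing matched capture.

Provided the digested replicates sit near buffer, their mean plus three standard deviations becomes each threshold. I will compare lung and plasma only where signal climbs with input.

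Mannose-rich lung protein could fool me too, so I will add microvirin. I will write "galactose" only when galactosidase reduces the signal or mass spectrometry agrees.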